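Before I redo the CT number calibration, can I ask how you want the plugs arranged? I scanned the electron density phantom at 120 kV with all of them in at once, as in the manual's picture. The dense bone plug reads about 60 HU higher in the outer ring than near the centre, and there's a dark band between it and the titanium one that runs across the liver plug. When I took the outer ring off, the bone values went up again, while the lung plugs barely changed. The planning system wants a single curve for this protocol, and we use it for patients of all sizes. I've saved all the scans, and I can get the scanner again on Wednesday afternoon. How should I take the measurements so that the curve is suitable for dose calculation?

Take the titanium out and scan the dense bone plugs one at a time in the full phantom. Your position and size effects are typical of beam hardening and scatter, and the dark band makes that liver reading unusable. For Wednesday:

1. Do the usual warm-up and air calibration, centre the phantom, and use the clinical 120 kV protocol, including its kernel and field of view.
2. Scan the lung and soft tissue plugs together, filling spare holes with water-equivalent plugs.
3. Scan each dense bone plug near the centre, then in the outer ring.
4. Repeat with the outer ring removed to represent a head or small patient.
5. Scan titanium alone if you need a metal point, using the extended HU scale if it's available clinically. A saturated reading is not a valid point.
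6. Take mean HU over about 60% of each plug's diameter, on several central slices.

For the single curve, average the positions for each size, then average the two sizes. Include air and water, and use your plugs' certified values, checking whether the system expects mass or electron density.

Finally, recalculate a head and a pelvis plan with the small and large phantom curves. A 60 HU difference in dense bone usually changes photon dose by well under 1%. Protons would justify size-specific calibration.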